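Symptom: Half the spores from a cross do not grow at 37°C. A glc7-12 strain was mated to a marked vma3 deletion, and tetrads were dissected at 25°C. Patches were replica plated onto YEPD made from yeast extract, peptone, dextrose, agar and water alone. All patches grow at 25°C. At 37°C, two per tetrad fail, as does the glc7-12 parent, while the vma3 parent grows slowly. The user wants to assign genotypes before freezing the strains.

Likely cause: This is normal 2:2 segregation of glc7-12, and the plates can be read at face value.

Scoring by temperature becomes misleading when the YEPD is buffered to pH 5 with potassium succinate and phosphate to help vma mutants grow. On that medium, glc7-12 single mutants grow at 37°C and can pass for wild type. The recipe used here contains no added buffer, and the mutant parent fails as it should, so that concern does not apply.

Action: Record the two spores in each tetrad that fail at 37°C as glc7-12, and the other two as GLC7. Compare faint patches with the vma3 parent so that slow growth is not scored as no growth. Assign the deletion from its marker, and confirm it by poor growth at pH 7.5 at 25°C. Spores that carry the marker and fail at 37°C are the double mutants. Pick several independent spores of each genotype from the 25°C master plate and freeze them. The replica plating does not need repeating.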